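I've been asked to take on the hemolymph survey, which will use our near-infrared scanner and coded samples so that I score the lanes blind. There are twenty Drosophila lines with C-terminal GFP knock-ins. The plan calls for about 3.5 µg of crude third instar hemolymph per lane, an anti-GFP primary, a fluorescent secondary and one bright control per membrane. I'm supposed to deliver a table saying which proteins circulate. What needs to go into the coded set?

I should put several known circulating proteins into the set, all carrying the same kind of GFP knock-in as the candidates. Anti-GFP westerns on this much crude hemolymph miss around half or more of such proteins. That number is approximate, and I can't assume our scanner escapes the problem. Blinding keeps my scoring honest and the bright control shows that detection worked, but neither tells me how often a circulating protein leaves an empty lane.

First, I'll choose the reference proteins on independent evidence that they circulate. Picking only those that blot well would flatter the assay.

Second, I'll run them at 3.5 µg and at a several-fold higher load, with a labelled untagged sample at each. Whether more protein helps is an open question, which this will answer for our setup.

Third, I'll record band positions blind, then decode and ask whether each protein has a band of its predicted size that the untagged lane lacks. I need to separate those bands from background well enough to count the misses.

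Fourth, I'll divide the number detected by the number tested, separately for references and candidates at the same load. Two similarly low fractions would mean that assay misses could account for the blanks. That wouldn't confirm any particular blank candidate. I also won't write "weakly expressed" beside them, since transcript abundance can fail to predict bands.

Fifth, if references remain absent in the heavy lanes, I'll try GFP immunoprecipitation on those samples. I'll only know it is useful here if they turn up.

For a blank candidate that really matters, I could blot a UAS overexpression line. That can expose a protein invisible in its knock-in, but the precedent is just one protein. It also costs another line and wouldn't establish circulation at native levels.

So if one load reveals nearly all the references, I'll adopt it and take blanks more seriously. If many stay absent, blanks go into my table as "inconclusive, needs another assay".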